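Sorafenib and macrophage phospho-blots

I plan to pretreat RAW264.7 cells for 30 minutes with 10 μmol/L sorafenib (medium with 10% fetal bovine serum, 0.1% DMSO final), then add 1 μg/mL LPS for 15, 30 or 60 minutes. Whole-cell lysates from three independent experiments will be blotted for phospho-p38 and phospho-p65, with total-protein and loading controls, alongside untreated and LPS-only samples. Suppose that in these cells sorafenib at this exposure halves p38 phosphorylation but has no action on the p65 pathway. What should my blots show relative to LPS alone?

Your signal starts as phosphate added to p38 and p65 after LPS engages TLR4, so the first place it could be lost is during stimulation. DMSO can dampen inflammatory signalling, and if your LPS-only wells lack it, any solvent effect would be credited to sorafenib. To distort the result, it would have to remove a sizeable fraction of the phosphorylation. That is mainly a concern at roughly 1% and above, and is unlikely at 0.1% against such a strong LPS stimulus. Matching DMSO across wells is sensible, but I would not expect it to change the pattern. Serum will bind much of the sorafenib, but the halving you suppose already applies to that exposure.

Once phosphorylated, either protein can move into the nucleus, so discarding nuclei could leave signal behind, particularly for p65. Your whole-cell lysates recover both compartments. The phosphate can also be removed, either in the cell, which is part of the time course you are measuring, or after harvest, which ordinary cold lysis with phosphatase inhibitors prevents. Losses during loading and transfer should not favour either treatment, and your total-protein and loading controls account for lane differences. With unsaturated exposures, the twofold difference should therefore survive into the final ratio.

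You should see LPS alone raise both phospho-signals above untreated levels, probably most strongly at 15 to 30 minutes, with some decline by 60. With sorafenib, phospho-p38 divided by total p38 should be about half the time-matched LPS-only value, most clearly at the peak, and probably still above baseline. Phospho-p65 divided by total p65 should rise and fall just as it does with LPS alone. Total p38, total p65 and the loading control should be essentially unchanged.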